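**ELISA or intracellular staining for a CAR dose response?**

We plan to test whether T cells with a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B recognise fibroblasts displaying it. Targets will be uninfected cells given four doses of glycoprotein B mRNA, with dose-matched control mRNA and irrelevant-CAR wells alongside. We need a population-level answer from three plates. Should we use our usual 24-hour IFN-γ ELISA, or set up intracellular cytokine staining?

**Best answer**

People will worry that transfection itself provokes a response, but your matched control mRNA would reveal that.

A subtler question is whether a bulk signal has a second source that inflates it. Summed EEG peaks, for example, can overstate the response to a slowly varying sound because the listener's rating task adds peaks too. With this CAR, the second source in infected cultures is free virions, which carry the antigen and trigger cytokines directly. That requires virus particles, however. Your cells are uninfected and receive the message for just one protein, so they cannot release cytomegalovirus virions.

Use the ELISA, which handles three plates easily and answers a population-level question. Collect at 24 hours and plot IFN-γ against mRNA dose. A rise confined to the specific CAR with glycoprotein B targets supports recognition of those cells.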